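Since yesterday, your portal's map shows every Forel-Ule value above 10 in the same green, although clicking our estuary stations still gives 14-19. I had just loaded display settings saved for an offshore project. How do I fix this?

The offshore settings have most likely capped the map's colour scale at 10, so everything higher gets the same green. Your data are intact, as the station values show.

- In the Forel-Ule layer's display settings, set the colour range to run from 1 to 21, then check that the legend ends in brown.
- If it still ends in green, the settings probably loaded a shortened palette too, so choose the full palette or restore the defaults.
- If the legend is right but the map isn't, force a browser refresh.

Save the result under a new name to keep your offshore settings. Should the defaults also show only green, send us the settings and a screenshot including the legend.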